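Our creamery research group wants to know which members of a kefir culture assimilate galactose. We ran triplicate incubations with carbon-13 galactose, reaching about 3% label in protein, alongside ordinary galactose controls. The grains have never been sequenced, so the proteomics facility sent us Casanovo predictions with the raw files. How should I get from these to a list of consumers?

Discard every prediction scoring 0.99 or lower before running any search. In the raw list, wrong sequences can greatly outnumber right ones, and some differ from a real kefir peptide by a few residues while weighing the same. Such a variant was tailored to your spectrum, so it may win the match and pass decoy checks. A galactose consumer then loses that evidence, and no cleanup of the results restores it. Removing these rivals beforehand can gain more correct labeled peptides than it costs.

Pool the survivors from all runs and search them with cleavage disabled at a 1% false discovery rate. Measure incorporation in MetaProSIP. Since the threshold has little testing outside simple communities, rebuild the database and search again at several values. Adopt whichever yields the most labeled peptides that appear in two or more samples and match proteins of plausible dairy microbes.

Finally, assign taxa by lowest common ancestor, counting leucine and isoleucine as identical. List a consumer only when three replicated labeled peptides support it.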